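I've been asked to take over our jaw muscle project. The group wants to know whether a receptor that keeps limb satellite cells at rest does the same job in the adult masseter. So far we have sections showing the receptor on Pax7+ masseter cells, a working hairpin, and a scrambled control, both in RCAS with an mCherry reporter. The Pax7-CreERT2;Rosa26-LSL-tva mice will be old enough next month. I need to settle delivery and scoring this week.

The standard move would be to injure the masseter so that RCAS has dividing cells to infect, but that would activate them before I could test the receptor. I'll use the tail vein instead, since repeated concentrated doses can transduce enough satellite cells in intact muscle.

I'll inject on three consecutive days, beginning three days after tamoxifen. A few mice at 72 hours should show unlabeled fibers. The others will be collected three weeks after dosing, with immediate fixation and staining for laminin and either Pax7 or MyoD.

My benchmark for labeled control cells is over 95% Pax7+ and under 5% MyoD+. If the receptor maintains rest, knockdown should increase both the MyoD+ fraction and each mouse's ratio of mCherry+ fibers to mCherry+ single cells.

I can't assume this works in the jaw, given sparse evidence and inconsistent results elsewhere. First I'll measure labeling among all masseter Pax7+ cells to set dose and sampling, adding TVA-negative controls and EdU during dosing to check for division bias. My conclusions will cover labeled cells only.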